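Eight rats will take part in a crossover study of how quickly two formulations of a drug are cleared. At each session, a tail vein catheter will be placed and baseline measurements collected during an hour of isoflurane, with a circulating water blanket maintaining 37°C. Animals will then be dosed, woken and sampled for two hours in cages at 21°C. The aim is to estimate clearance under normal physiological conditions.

We will not carry the blanket's 37°C forward into the sampling period. Thermoregulation recovers more slowly than isoflurane clears, so unwarmed rats may reach about 34.5°C around 45 minutes after waking, whichever formulation they receive. Cooling can slow drug elimination, and the crossover cannot remove a bias shared by both sessions.

Cages will therefore rest half on a 37°C mat for about six hours. Because cooling varies with strain and room, implanted loggers will check temperature every five minutes. Each clearance estimate will be reported with that session's minimum temperature and minutes below 36°C.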